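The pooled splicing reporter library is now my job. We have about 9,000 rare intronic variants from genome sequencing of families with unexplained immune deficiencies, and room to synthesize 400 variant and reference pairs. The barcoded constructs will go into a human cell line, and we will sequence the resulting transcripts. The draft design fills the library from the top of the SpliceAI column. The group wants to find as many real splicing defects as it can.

I should reserve library space for branchpoint variants and for new acceptors just downstream of branchpoints, choosing both without SpliceAI. A broken branchpoint can score modestly or zero, so reaching further down that column would still leave some out.

After the quality, frequency and inheritance filters, I will run everything through BPHunter and require 3 or more out of 10. Alternatively, I can overlap variants with branchpoints mapped 3–100 nucleotides before acceptors. I need predicted maps as well as experimental ones, or I could lose about half the real hits. If I have no map, a consensus search 15–40 nucleotides before the acceptor is an unvalidated substitute.

A hit means a substitution or deletion touching the branchpoint or the two bases before it. I must follow the gene's direction and examine every deleted base.

At the top go deletions of the whole motif and changes at the branchpoint or its −2 position. Lone branchpoints take precedence, followed by the two closest to the acceptor where there are three or fewer. I also prefer full or relaxed consensus matches, agreement among sources and low population variation. A pyrimidine swap at −2 loses a little priority. Poor conservation costs nothing.

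Next I will list variants that form an acceptor dinucleotide between branchpoint and natural acceptor, including feeble ones. Segregation and phenotype will set both allocations. General predictors fill the remainder, covering pseudoexons and other defects. Nobody should then sort the final sheet by SpliceAI.

Before ordering, I will check that published variants of both classes survive, though this flatters a score built on known examples. The readout must capture skipped exons and long retained stretches, including entire introns.

I expect many negatives, and a positive will not prove disease causation. Insertions are poorly served, and distal or newly created branchpoints are not covered. The advantage over a lenient cutoff is unknown, so I will record which confirmed hits one would have missed.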